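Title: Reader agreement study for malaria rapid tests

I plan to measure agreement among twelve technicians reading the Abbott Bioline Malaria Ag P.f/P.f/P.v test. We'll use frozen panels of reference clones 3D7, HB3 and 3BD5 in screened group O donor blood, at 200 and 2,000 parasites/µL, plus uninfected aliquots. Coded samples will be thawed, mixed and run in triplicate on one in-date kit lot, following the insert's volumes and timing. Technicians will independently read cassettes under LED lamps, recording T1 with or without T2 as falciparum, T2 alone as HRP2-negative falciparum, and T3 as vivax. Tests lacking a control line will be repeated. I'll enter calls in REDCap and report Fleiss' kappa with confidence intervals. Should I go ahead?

Twelve technicians could agree on a cassette with a good control line and still make the wrong call, so I am starting with what these clones express. 3D7 has both hrp2 and hrp3, HB3 lacks hrp3 but retains hrp2, and 3BD5 lacks both. On a test relying only on HRP2 for falciparum, 3BD5 would simply look uninfected. This kit, however, detects falciparum LDH separately at T2, and your scoring allows for T2 alone. With no HRP3 to cross-react at T1, 3BD5 suits that category, while the other two should produce T1.

The LDH line is less sensitive, so I expect 3BD5 at 200 parasites/µL may be faint or negative. That would matter if readers were marked against sample identity, but your kappa compares them with one another. Faint lines usefully challenge agreement, and the 2,000 parasites/µL samples should supply clearer T2-only results. With the uninfected aliquots, that spread makes it unlikely that one category will dominate and distort kappa.

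I also wonder whether the cassette could change between the first and last reader, making line development look like disagreement. At a rough 20–30 seconds each, twelve readings take four to six minutes, which should fit within the insert's window. Freezing lyses the cells, but the test detects soluble antigens and lyses blood anyway, so a single thaw is unlikely to matter. Finally, the panel contains no vivax, so the result will describe agreement on falciparum and negative samples. That limits its scope without undermining it.

I would go ahead as planned. I am fairly confident that the clones, kit and scoring rules fit together, and that the risk of a misleading agreement estimate for this panel is low.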